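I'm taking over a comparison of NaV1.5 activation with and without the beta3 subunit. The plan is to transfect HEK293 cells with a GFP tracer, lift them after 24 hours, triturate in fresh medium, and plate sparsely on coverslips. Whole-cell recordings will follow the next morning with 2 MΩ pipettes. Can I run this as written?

I pause at the dispersal, because it puts live cells through shear and a change of medium before I rely on their membranes. Cells can respond to handling in ways that later look like their own shortcomings. That becomes a practical problem when a line can't tolerate the routine. BeHAPe cells, also used for beta-subunit work, bleb under this very treatment and can become impossible to seal. They need conditioned medium and dispersal through a 10 µm mesh.

My host, however, is HEK293, for which trituration in fresh medium is the established way to get patchable single cells. Studying a beta subunit doesn't bring the other line's fragility with it.

The plan can stand. I'll lift at 24 hours, triturate, plate both groups at the same low density, and record from isolated fluorescent cells in the morning.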